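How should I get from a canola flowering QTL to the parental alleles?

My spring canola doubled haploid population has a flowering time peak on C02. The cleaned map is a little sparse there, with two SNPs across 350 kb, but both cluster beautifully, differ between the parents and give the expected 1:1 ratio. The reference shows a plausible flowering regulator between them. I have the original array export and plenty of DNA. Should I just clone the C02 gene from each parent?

First find out whether there is a C02 gene to clone in each parent. Canola sometimes loses a C segment and carries a duplicate of the matching A segment in its place. SNPs inside it can look flawless, seemingly because their probes pick up the A copy. That explanation is inferred from limited evidence, but you can check your own material cheaply.

Open the original export and arrange every marker along the chromosome, including those dropped during cleaning. Is your sparse patch full of probes that give no call in one parent and the same half of the lines? If so, treat the run as one presence/absence marker and compare flowering dates between its classes. Your two good SNPs do not cancel that evidence.

Next, Sanger sequence a parental amplicon whose primers fit both homoeologues and enclose several A/C differences. Both parents should give a band. Two peaks at each diagnostic site mean both copies are there, and only the A base points to loss of C.

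If everything looks normal, clone away. Otherwise, confirm with read depth and consider every lost, duplicated or interrupted gene a candidate.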